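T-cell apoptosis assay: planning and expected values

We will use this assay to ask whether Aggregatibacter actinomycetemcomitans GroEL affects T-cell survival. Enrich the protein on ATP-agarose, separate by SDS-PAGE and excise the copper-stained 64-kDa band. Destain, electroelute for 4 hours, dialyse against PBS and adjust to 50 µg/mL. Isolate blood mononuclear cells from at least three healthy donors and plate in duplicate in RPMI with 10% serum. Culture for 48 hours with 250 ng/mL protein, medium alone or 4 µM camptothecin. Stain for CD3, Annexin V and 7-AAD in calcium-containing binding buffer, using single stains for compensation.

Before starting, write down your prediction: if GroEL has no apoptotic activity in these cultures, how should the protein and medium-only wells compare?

Annexin V binds phosphatidylserine exposed early in apoptosis, while 7-AAD enters only once the membrane has failed. Anything that damages membranes can therefore raise both signals, which makes SDS carried over from electroelution worth a quick calculation. Going from 50 µg/mL to 250 ng/mL is a 200-fold dilution. Even if dialysis left a generous 0.1% SDS, the wells would receive only 0.0005%, or 5 µg/mL. That is well below lytic levels, particularly with roughly 2 mg/mL of serum albumin present to bind it. Copper is chelated during destaining, then dialysed and diluted in the same way.

The prediction is that protein and medium-only wells will match within the variation between duplicates. Both will show some spontaneous death after 48 hours, with roughly 5–15% of CD3-positive cells binding Annexin V, depending on donor and handling. Early apoptotic cells (7-AAD negative) and late apoptotic or dead cells (7-AAD positive) should each be similar between the two conditions when compared within a donor. Camptothecin should give a clear increase, confirming that the assay can detect apoptosis.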